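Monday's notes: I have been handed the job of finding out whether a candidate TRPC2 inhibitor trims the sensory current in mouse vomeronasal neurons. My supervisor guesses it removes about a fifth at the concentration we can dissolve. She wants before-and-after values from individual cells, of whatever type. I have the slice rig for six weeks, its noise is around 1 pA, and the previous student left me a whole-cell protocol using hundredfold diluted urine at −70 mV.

I need to work out what a fifth means in picoamperes. Urine at that dilution gives only a few, so I would be chasing a change smaller than my noise. Finding responders easily is no help if I cannot measure the effect in any of them.

Since any cell type is acceptable, I can choose the stimulus for current size. At 10 nM, 17β-estradiol 3,17-disulfate (E1050) can evoke about 500 pA in responsive apical neurons at −70 mV. A fifth becomes 100 pA. The price is screening, since I may try ten cells or over a hundred per responder. I will see whether calcium imaging speeds that up.

The amplitude is not widely confirmed, so my first job is checking it with our mice and internal. I will repeat 5 s pulses in matched DMSO to learn the recovery time, rundown and variability. If the coefficient of variation is 0.10, five pulses per condition give a standard error near 0.10 × √(2/5), or 0.06, which will do. Then I will calculate 1 − I(drug)/I(control) per cell and check washout.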